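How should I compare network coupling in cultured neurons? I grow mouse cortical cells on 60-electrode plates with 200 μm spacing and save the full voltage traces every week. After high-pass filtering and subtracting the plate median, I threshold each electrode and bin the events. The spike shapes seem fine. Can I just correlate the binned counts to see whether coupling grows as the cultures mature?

Whiten across electrodes before thresholding, using a spike-free covariance. Median subtraction leaves locally shared noise, which can create simultaneous crossings and exaggerate coupling despite convincing shapes.

Multiply your traces by W = E(Λ + εI)^(−1/2)Eᵀ, where EΛEᵀ is their covariance and ε stabilizes tiny eigenvalues. Locate events above 3σ in magnitude, refit W on the original traces minus those stretches, and transform everything. Then try a threshold of six background standard deviations below zero.

Support is slim and comes from monkeys, so compare ±0.5 ms coincidences and rate-matched correlations both ways. Bursts also produce real coincidences, and whitening could distort genuine submillisecond synchrony.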